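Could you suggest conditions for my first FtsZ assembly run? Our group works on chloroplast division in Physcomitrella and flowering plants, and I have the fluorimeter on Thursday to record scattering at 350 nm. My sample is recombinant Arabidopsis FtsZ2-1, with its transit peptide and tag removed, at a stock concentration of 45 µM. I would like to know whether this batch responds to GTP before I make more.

Use a conventional buffer, such as 50 mM HEPES-KOH pH 7.5, 100 mM KCl and 5 mM MgCl₂. Neutral pH is a problem for recombinant Physcomitrella FtsZ1-2 and FtsZ2-1, which aggregate there and are assayed in sodium-free glycine at pH 10 instead. Your protein comes from Arabidopsis and assembles under ordinary conditions, so it needs no such change. Spin the stock, dilute it to about 5 µM, and record a baseline at 25 °C. Then add 1 mM GTP and compare the trace with that of a matching sample given GDP.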